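How much does a borrowed mutation take away? Deleting a polymerase's flexible loop at published boundaries can also remove a hinge residue that grips DNA. Activity collapses and the loop gets the blame, although restoring that single residue revives the enzyme.

Similarly, trimming a long predicted secretion signal from a fungal protein can stop a plant immune receptor responding to it, possibly because the cut takes residues needed for stability or recognition. In each case, a routine edit costs something the experiment relied on.

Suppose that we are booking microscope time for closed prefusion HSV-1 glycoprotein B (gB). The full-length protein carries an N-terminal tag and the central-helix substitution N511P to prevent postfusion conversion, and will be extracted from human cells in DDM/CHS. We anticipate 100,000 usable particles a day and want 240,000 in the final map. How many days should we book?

Simple division assumes that the proline, like those cuts, removes only its target. Yet the central helix is straight in closed gB as well as postfusion gB, so breaking it probably penalises both. The closed state is the unintended loss here, like the DNA contact or the immune response. N511P leaves the whole population in an open, primed intermediate, and no length of session will supply the wanted particles.

Change the construct before booking. Wild-type residues 31–904, extracted in DDM/CHS at pH 8, are about 80% closed, giving 80,000 closed particles daily and a three-day session. The proline-free disulfide S392C/A527C, designed on the closed geometry, is uniformly closed and would need about two and a half days, at the price of a distorted loop around residue 392. For native detail, book three days with wild type, and subclassify the first day's particles to confirm straight helices and a sealed apex.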